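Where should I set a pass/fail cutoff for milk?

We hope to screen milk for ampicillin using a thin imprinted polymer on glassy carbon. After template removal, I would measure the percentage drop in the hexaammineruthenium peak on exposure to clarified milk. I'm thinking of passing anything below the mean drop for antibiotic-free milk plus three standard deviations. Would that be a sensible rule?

First establish that your probe responds to ampicillin rebinding. Extracted thin films can leave some probes almost unaffected by binding, in which case your rule would pass contaminated milk.

Try ferricyanide and ferrocenedimethanol alongside hexaammineruthenium. For each, measure the percentage drop on extracted imprinted films in spiked milk, on non-imprinted films in spiked milk, and on imprinted films in antibiotic-free milk. Keep the probe for which the first most clearly exceeds the other two. Then calculate your cutoff with that probe, and adopt it once milk spiked at your residue limit reliably fails.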